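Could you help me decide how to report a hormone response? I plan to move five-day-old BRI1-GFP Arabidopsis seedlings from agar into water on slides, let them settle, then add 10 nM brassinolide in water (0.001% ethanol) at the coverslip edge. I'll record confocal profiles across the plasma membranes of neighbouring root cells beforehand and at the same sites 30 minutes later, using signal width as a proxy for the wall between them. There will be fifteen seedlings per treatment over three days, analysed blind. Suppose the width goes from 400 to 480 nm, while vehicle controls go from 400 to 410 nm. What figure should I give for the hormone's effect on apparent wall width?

My starting point is that treated walls widen by 80 nm and vehicle controls by 10 nm, leaving 70 nm attributable to the hormone.

Could the addition pull the membranes away from the wall? Plasmolysis needs an external solution concentrated enough to overcome turgor, roughly a few hundred milliosmolar. Here 0.001% ethanol is about 0.2 mM and crosses membranes freely, while 10 nM hormone is osmotically negligible. The seedlings have already settled in water, and any effect of adding liquid or of evaporation is shared by the controls, which barely changed. I can dismiss that explanation.

I also consider optical blur, which makes up much of a 400 nm profile. It prevents me from equating the change with physical wall thickening, but the question concerns apparent width, measured with the same optics in both groups, so the comparison holds.

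I would report a vehicle-corrected increase in apparent wall width of 70 nm at 30 minutes, or 17.5% of the 400 nm baseline. I would give both sets of before-and-after values, add a confidence interval from the per-seedling changes, and define apparent width as the width of the BRI1-GFP profile across the two membranes.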